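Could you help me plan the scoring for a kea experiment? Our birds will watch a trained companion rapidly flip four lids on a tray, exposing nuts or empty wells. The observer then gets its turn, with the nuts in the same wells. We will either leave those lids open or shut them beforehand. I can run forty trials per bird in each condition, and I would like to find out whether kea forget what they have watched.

Use your forty trials to characterise each bird before you pool anything. Adult people doing timed grid searches include a minority, about a seventh, who regularly repeat an entire concealed demonstration, even its failures. They have retained all the places, yet the group mean suggests that everyone's memory has slipped. Whether parrots share the habit is an open question, so test for it.

1. Run eight trials each with zero, one, two, three and four nuts, keeping timing and training alike across conditions.
2. Record ignored nuts and repeated empty wells in different columns.
3. Take the 32 trials containing an empty well. A bird that duplicates the whole demonstration on 16 or more is a habitual copier in that condition.
4. Compare the share of copiers with lids shut and open.

Finding copiers won't explain them, and copying could be how a bird copes with too much to remember. Finding none won't establish forgetting, because clumsy copies go uncounted. If they are scarce throughout, average each column. Otherwise, publish the all-bird result together with the copiers' own results.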